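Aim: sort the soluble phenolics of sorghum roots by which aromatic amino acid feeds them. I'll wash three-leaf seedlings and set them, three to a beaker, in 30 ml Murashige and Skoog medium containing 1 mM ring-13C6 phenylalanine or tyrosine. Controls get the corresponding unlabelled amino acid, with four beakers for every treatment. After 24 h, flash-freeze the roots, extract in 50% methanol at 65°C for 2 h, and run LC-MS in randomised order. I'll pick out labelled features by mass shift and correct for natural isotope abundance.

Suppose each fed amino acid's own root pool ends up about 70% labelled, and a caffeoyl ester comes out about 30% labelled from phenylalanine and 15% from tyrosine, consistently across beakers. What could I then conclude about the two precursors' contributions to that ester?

The ester cannot be more heavily labelled than the pool that supplies it, so I first divide by precursor enrichment. That gives 30/70, or roughly 43% of the ester, from phenylalanine, and 15/70, or roughly 21%, from tyrosine. The remaining third or so could easily be ester made before feeding or while the pools were still taking up label. These figures assume that whole-root enrichment approximates what the enzymes see.

Both routes make sense in sorghum. Phenylalanine passes through cinnamate to p-coumarate, while grasses also have a bifunctional ammonia-lyase that converts tyrosine directly to p-coumarate. Either way, the ring survives into the caffeoyl group and gives the same +6 shift. Flowering plants interconvert these two amino acids very little, so the tyrosine signal is unlikely to have arrived by way of phenylalanine.

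Could feeding at 1 mM make the two sets of plants too different to compare? Extra substrate can increase flow through its own entry route, which would tend to raise each estimate above its unfed value. To erase a twofold difference, though, it would have to favour phenylalanine about twice as much as tyrosine. Both are supplied at the same concentration and reach the same enrichment, so nothing here points to that imbalance, and the unlabelled controls will already show whether the ester's abundance differs between feeds. A change in pool size also cannot put labelled rings into a compound that the precursor does not feed. It limits the precision of the ratio, but leaves the sorting intact.

I would class the ester as derived from both amino acids. Under these feeding conditions, phenylalanine contributes about twice as much as tyrosine, with tyrosine supplying a substantial share, roughly a third, of the newly made caffeoyl groups.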